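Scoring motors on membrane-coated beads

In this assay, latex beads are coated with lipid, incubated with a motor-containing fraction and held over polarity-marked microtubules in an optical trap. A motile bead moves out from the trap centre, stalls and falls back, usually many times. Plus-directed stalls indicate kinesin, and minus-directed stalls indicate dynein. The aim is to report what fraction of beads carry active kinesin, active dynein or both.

Only motors on a small patch of the bead, under a tenth of the surface at 500 nm diameter, can reach the microtubule. Repeated stalls from one placement therefore report the motors engaged in that orientation, and can make most beads with both motors look as though they have one.

1. Use one bead diameter throughout, because larger beads can reverse spontaneously more often.
2. Hold the bead on the microtubule, allow about 45 seconds for activity, and record several stalls. Together they count as one trial.
3. Lift it clear of the microtubule and coverslip, since engaged motors and the nearby glass probably restrict rotation.
4. Switch the trap off briefly, keeping the bead in view. This is the essential step, because tumbling lets a new patch face down.
5. Retrap it and record on the same microtubule, so that track polarity stays fixed.
6. Repeat, scoring "both" once you have clear stalls in each direction. Beads that already pull both ways need no retest.
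7. Before scoring a single motor, complete enough active placements, n, to bring the miss probability pⁿ + (1−p)ⁿ below 5%. Estimate p as the plus-directed share of one-way first placements. You need six placements at p = 0.5 and fourteen at p = 0.2. These counts are calculated assuming independent placements and similar beads.
8. Measure the fraction reversing at the first retest, since the evidence so far comes from simple membranes on latex. Expect 2p(1−p) if all beads carry both motors, and none if each carries one kind.
9. Check with the dynein inhibitor ciliobrevin, which should leave beads with both motors moving plus-ward. Tug any arrested beads with the trap, because a stuck bead cannot show that a motor is absent.

For beads placed only once, report just the direction seen during that placement.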